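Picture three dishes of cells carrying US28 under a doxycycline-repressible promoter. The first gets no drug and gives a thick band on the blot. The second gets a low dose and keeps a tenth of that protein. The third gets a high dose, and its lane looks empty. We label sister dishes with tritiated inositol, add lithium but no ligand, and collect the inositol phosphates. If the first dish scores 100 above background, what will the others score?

Many of you will say ten and zero. A better bet for the second dish is fifty, and the third may still be clearly active. You have met spare receptors in the context of agonists, but a receptor that switches itself on can behave the same way. Presumably a little US28 keeps the downstream machinery almost fully occupied, although that explanation remains unproven. Scaling by band intensity can thus leave you fivefold too low. Take fifty as a rough starting figure, and test it with an expression series alongside cells that have no US28 gene.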